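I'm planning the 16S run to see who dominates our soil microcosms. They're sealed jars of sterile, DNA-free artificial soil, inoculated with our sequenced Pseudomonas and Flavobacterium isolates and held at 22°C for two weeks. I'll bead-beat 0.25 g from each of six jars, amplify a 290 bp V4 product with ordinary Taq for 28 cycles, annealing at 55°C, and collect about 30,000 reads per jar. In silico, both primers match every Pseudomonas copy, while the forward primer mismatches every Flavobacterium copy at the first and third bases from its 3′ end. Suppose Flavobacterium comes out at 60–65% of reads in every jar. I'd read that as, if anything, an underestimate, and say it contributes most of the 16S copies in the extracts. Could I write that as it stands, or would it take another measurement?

Let's start with what happens when the forward primer lands on Flavobacterium DNA. Most of it pairs at 55°C, but the terminal base and another close by do not. Ordinary Taq extends such an end poorly and has no proofreading activity to trim it. When extension does succeed, the product carries the primer's sequence, so its descendants amplify normally. Flavobacterium therefore enters the exponential phase late, while Pseudomonas starts at once. We can't say how large that handicap is, but we know its direction.

Could something favor Flavobacterium enough to reverse it? Its V4 region may be somewhat lower in GC, but both products are short, nearly equal in length and of moderate composition, so we'd expect little advantage beside two mismatches at the 3′ end. A plateau late in the 28 cycles could pull the products toward equal shares, but that would not carry a minority past half. Sampling noise at 30,000 reads is far smaller than our margin, and all six jars would agree.

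We might also worry that the isolates lyse differently, carry different numbers of rRNA operons, or leave DNA behind when they die. Those would matter if we claimed more cells or more biomass. Our claim concerns 16S copies in the extracts, and all those effects act before that point. Nor is there a background community to supply misassigned reads, since the soil began free of DNA and the two genera are easily distinguished.

Is 60–65% suspiciously high for a handicapped template? A severe penalty would mean Flavobacterium had to start with a very large majority, which only strengthens the statement. Another measurement could tell us how large, but we aren't claiming a figure.

So we can write it as it stands, with high confidence: Flavobacterium contributes most of the 16S copies in the extracts, and its read share is probably an underestimate.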